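Dear student,

A hasty reader takes the best-scoring grouping of neural responses to reveal how many variables the neurons encode. It tends to reveal too few, probably in part because responses to related variables blur into one group, which is counted once.

Similarly, at overactive fly synapses, a spontaneous signal attributed to one transmitter vesicle probably comes from several. Researchers get a truer unit by lowering calcium until release is rare. The mechanisms differ, but both tallies hide several things inside one. Now consider your plan.

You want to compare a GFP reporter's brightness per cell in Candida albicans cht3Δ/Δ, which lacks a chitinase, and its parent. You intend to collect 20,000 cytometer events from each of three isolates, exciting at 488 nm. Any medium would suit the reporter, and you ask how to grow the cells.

Your events are also presumed to be individuals, and an unresolved group gets credited with all its members' signal. Mutant cells that fail to separate would look brighter, suggesting induction where there is none.

As with the synapse, choose conditions that yield single units, although which conditions work has to be learned by observation. This mutant forms chains in YPD broth at both 30°C and 37°C, but appears to separate normally on Winge agar at 30°C. Give both strains 24 hours on those plates, restreak for 14 hours, and collect directly into PBS. Check them microscopically, then confirm that their singlet fractions are similar.

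Best wishes,
Your mentor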